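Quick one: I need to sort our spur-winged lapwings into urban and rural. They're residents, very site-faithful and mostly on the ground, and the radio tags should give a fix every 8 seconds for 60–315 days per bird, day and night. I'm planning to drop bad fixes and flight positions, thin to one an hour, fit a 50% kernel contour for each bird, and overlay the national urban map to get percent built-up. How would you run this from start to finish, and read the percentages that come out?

Hourly thinning discards nearly all your fixes, but still leaves up to roughly 1,400–7,500 per bird, spread around the clock. For site-faithful residents, that's plenty for a stable 50% contour, and denser sampling would mostly repeat the same positions, so keep it.

Remove poor fixes and flights, thin, and project into the urban map's metric coordinates. Fit every kernel with the same bandwidth rule, then divide built-up area inside each contour by its total area. Plot those percentages and split at the gap if they form two clusters. Otherwise, use a stated cutoff and report intermediate birds. A value of 70% means that 70% of that bird's core ground range is built-up.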